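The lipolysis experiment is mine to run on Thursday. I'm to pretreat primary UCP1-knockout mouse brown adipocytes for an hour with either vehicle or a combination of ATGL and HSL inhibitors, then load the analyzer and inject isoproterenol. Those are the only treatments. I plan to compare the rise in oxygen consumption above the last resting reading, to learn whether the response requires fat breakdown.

A hasty percent inhibition would overstate the effect if the pretreatment had lifted the resting rate and left the peak alone. Thapsigargin does exactly that in these cells. For a SERCA experiment, I'd inject it mid-run and calculate from the baselines before and after it.

My wells, though, get only the two lipase inhibitors, and pretreatment gives the right answer for those. Blocking ATGL and HSL together removes most of the isoproterenol response. Lipase inhibition also brings the response down when it comes after stimulation, which a shifted starting point couldn't explain. I have no reason to add an hour of recording or any calcium controls.

I'll put vehicle and inhibitor wells on the same plate with matched solvent, pretreat as planned, record resting respiration, and inject isoproterenol. For each well, the response is the peak minus the reading just before injection. If most of it disappears with the inhibitors, I'll report that the response depends largely on lipolysis.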